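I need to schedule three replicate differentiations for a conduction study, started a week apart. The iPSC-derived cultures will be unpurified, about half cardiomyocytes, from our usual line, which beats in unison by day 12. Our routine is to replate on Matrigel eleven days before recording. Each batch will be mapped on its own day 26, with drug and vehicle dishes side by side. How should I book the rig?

Replating is counted backwards from the measurement, which leaves the time in the original wells implicit. That can matter, because cultures keep traces of their earlier life however evenly I test them. These cells, if dissociated after about day 20, tend to form disconnected patches whose missed beats could pass for a drug effect.

For that to happen, some batch would have to be dissociated late. But 26 minus 11 is day 15 for all three, comfortably inside days 12-18. Eleven days on the final substrate also meets the ten-day minimum for recovery. The routine can stand.

Counting from the start of the first differentiation, I'll replate on days 15, 22 and 29, and book the rig for days 26, 33 and 40.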